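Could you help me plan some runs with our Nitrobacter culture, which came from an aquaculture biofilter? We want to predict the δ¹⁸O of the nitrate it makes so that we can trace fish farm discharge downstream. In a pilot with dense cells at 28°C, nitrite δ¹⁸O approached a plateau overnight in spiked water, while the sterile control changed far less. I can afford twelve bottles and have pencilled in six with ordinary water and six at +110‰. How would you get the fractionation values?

Your pilot suggests fast oxygen exchange between nitrite and water. Mismodelled exchange can make fitted fractionation depend on the spike, and jointly fitting two extremes would bury that dependence. Whether Nitrobacter has this problem needs checking.

Divide one harvest into triplicates of unlabelled, +25, +55 and +110‰ water. Fit each bottle independently, including exchange, with new nitrate δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E. Plot the combined isotope effect E, and every other parameter, against δwater. Merge only if all are level. Otherwise, provisionally use the unlabelled estimates downstream and test your conclusions across the entire spread.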